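Does a mutation remove only what it was chosen to remove? Yeast lacking the adhesion protein Flo11 form smooth colonies, but show many expression changes that another smooth mutant lacks, possibly because Flo11 also signals. Whenever one component has two duties, disabling it for the first risks losing the second.

Consider a worked case.

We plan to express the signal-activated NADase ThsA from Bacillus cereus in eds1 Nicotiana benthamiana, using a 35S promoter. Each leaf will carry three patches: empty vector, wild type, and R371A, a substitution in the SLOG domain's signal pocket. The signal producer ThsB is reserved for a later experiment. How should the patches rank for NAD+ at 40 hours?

The SLOG domain corresponds to Flo11, and sensing to adhesion, so a second duty is worth seeking. Here it appears to be suppressing catalysis, which means that damage raises activity, something the yeast case could not predict. NAD+ will be highest with vector, mildly reduced with wild type, and lowest with R371A. Anyone taking the mutant as the resting enzyme would overestimate basal activity.

A pocket mutant must therefore be treated as potentially autoactive until compared with unstimulated wild type in the host. Confirm similar protein levels, add catalytically dead N112A as the negative control, and score death on days five to six. Call a mutant signal-blind only if its baseline activity is not raised and active ThsB adds nothing.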